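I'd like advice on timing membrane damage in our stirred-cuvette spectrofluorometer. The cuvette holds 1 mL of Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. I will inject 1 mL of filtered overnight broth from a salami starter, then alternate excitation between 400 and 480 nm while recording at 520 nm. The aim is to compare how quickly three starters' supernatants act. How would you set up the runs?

Ordinarily you would follow F400/F480, but acidic, lactate-rich broth can abolish both peaks despite the MES. A falling trace could then mimic damage, and a steady one could conceal it.

Adjust each filtrate to pH 6.2 with NaOH before injection, and cycle through 400, 440 and 480 nm. Use a trace only if F440 stays below the average of its neighbors throughout. If it does not, measure the cuvette's pH and repeat. How often the peaks vanish is unknown, so begin with full scans of cells given raw and adjusted filtrate.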